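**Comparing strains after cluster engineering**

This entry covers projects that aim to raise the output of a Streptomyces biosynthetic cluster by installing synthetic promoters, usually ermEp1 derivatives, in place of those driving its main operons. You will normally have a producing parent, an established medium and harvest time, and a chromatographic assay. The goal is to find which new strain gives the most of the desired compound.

Give steps 2 and 3 priority. Nominally constitutive promoters can move the start of production from around 12 h to around 24 h and lengthen it by days, so the parent's schedule can make a good strain look poor.

1. **Vary the promoters together and screen late.** Keep the −10 and −35 boxes fixed during randomization, and use a host that tolerates the compound. Assay roughly a hundred clones at about 90 h, because useful combinations are uncommon and may develop slowly.

2. **Follow candidates and parent over time.** Take samples from triplicate cultures every 12 h for 96 h or more, with additional ones between 12 and 30 h to locate the start. Measure dry biomass and each congener, meaning each related form of the product, because a later start can affect both.

3. **Give each strain its own harvest time.** Continue until accumulation ends, since some strains may still be gaining product while others are losing it. State onset as the span between the last negative and first positive samples, which is all that the sampling can establish.

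4. **Measure promoter timing as well as strength.** Assay reporter fusions of all native and synthetic promoters in the production host and medium whenever you measure product. Specific activity equals (sample activity − promoterless activity) / dry biomass, which corrects for background and growth. Check RNA too, because a promoter may behave differently inside the cluster.

5. **Choose by product and examine operon balance.** Two very strong promoters may enrich one congener at the expense of the total, while an unequal pair may yield more. Include single replacements to reveal effects that need both changes.

6. **Verify the delay in every new system.** The evidence is confined to a few selected clones, and selection itself may have favored late promoters. Allow about half a day in planning, then rely on your own curves.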